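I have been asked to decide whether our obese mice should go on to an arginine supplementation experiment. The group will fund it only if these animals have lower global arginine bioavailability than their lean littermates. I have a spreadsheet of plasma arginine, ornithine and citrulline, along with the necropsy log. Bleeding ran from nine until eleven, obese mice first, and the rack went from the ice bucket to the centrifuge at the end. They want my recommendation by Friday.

The log matters more than the group means. The earliest tubes waited two hours, which can leave mouse plasma with arginine under 20 µM and ornithine over 150 µM despite ice, EDTA and a tidy draw. Arginase probably keeps turning arginine into ornithine and urea in the tube. Since the obese samples waited longest, handling could have created the very deficiency we propose to treat.

I'll start with each mouse separately. Arginine should normally exceed ornithine, so a sharp reversal with a roughly unchanged sum suggests conversion. Then I'll calculate arginine/(ornithine + citrulline). I expect around 0.8 on chow and perhaps 0.5 with fat feeding, whereas conversion can drive it below 0.1.

I can't rescue the spreadsheet with a correction factor, because tubes change unevenly. Even equal waits could have biased it, since liver injury raises plasma arginase. Alanine aminotransferase and arginase activity would help reveal that risk, though normal results wouldn't clear these samples.

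The decision needs a fresh collection, which I'll run this way:

1. I'll put the centrifuge beside the bleeding station, alternate the groups and recruit a second operator.
2. We'll draw into EDTA and spin every tube at once. This is the step that matters most.
3. We'll take off the plasma, quick-freeze it, store it at −80°C and note the time from draw to freezing.
4. I'll ask the analysts to deproteinize promptly on thawing, since plasma carries arginase too.

The evidence for this artifact is preliminary, and I don't know how often or how fast it develops. If some waiting is unavoidable, I'll first split blood from several mice per group and compare immediate separation with our longest hold. I'll accept the wait only if its effect is small beside the difference that would justify supplementation.

On Friday I'll recommend deferring the decision until we have the new plasma.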